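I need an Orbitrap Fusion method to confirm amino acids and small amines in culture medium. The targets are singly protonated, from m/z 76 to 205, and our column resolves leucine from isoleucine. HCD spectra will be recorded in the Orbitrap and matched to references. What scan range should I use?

Isomers would be most people's concern, but the column separates the troublesome pair. What catches my eye is the need to reach very low masses, which can sacrifice the upper part of a scan. A Fusion can under-detect fragments beyond about five times its first mass, probably through transmission losses. Reports are mixed, so for a broad metabolite method I'd try 85, collect smaller fragments separately and check with heavy standards.

Here, though, a start of 50 gives useful coverage to about 250. My largest precursor is 205, and a singly charged ion can't yield a fragment above its own m/z. Starting at 85 would merely discard proline's 70, valine's 72 and lysine's 84. I'll use one scan from m/z 50 to just above each precursor.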